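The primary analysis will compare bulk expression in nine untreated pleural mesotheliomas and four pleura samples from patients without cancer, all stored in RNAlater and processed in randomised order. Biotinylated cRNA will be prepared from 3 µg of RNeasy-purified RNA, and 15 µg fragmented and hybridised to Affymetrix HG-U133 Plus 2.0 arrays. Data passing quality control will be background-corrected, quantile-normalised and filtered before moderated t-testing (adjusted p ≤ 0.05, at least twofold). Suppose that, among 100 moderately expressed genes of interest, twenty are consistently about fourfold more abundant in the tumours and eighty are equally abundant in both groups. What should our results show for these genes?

Each gene is compared with itself across arrays using the same probes, so differences in probe affinity largely cancel. For hybridisation or signal processing to create a false result, it would have to shift a gene at least twofold, consistently, in one group. All samples share the same storage, RNA input and labelling protocol, and randomised processing makes it unlikely that technical variation will track diagnosis. Quantile normalisation removes overall brightness differences, and any residual distortion at moderate intensities should be well below twofold. These genes also lie clear of both background and saturation, where the arrays respond most faithfully.

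A fourfold difference is two log2 units. Arrays tend to compress ratios somewhat, but even a measured threefold change comfortably exceeds our cutoff. Assuming a within-group standard deviation of roughly 0.5 log2 units, nine tumours and four controls give a standard error of about 0.3. The expected differences would then be around five to seven standard errors, ordinarily enough to survive adjustment for multiple testing.

The results should therefore show all or nearly all of the twenty genes as significantly higher in mesothelioma, at roughly three- to fourfold with adjusted p ≤ 0.05. The other eighty should cluster around a ratio of one and should not be called differentially expressed.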